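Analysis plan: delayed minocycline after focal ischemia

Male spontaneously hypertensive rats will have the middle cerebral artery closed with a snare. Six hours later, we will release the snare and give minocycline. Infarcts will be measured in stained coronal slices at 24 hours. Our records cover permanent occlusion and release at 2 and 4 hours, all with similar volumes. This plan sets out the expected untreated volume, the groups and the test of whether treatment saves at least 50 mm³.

**Expected volume.** We will plan for untreated 6-hour infarcts about 1.5 times our permanent volume. Carrying the early plateau forward could badly underestimate them. It shows that reflow has stopped saving tissue, but later reflow can add damage beyond that of permanent occlusion. Evidence for this is limited and laboratories disagree, so we will first pilot 6-hour release against permanent occlusion.

**Groups.** Rats will be randomized to sham surgery, permanent occlusion, 6-hour release with vehicle, or 6-hour release with minocycline.

**Primary comparison.** Minocycline will be judged against vehicle with matched release, reporting the mean difference and its confidence interval. A drug that removed a third of the expected infarct would look useless against permanent occlusion. Vehicle versus permanent occlusion will separately estimate the effect of reopening.

**Numbers.** For 80 percent power at a two-sided 5 percent level, each group needs about 16 × (SD / difference)² + 1 rats. A provisional SD of 45 mm³ and a difference of 50 mm³ give 14 before exclusions. The pilot will update the SD.

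**Conduct.** We will confirm reflow visually, match anesthesia and feeding, and check glucose before release, since it rises when fasted rats eat between operations. All brains will be collected 24 hours after occlusion onset.

**Measurement.** Volume is the sum across slices of (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. We do not expect this correction to remove the excess. Swelling will be reported separately as the contralateral to ipsilateral hemisphere ratio, with values below 1 indicating edema.

**Interpretation.** If late release exceeds permanent occlusion, we will check for greater swelling and undamaged shams before blaming surgery. If they match, we will verify that the arteries reopened. Residual edema may contribute at this endpoint, so we will make no claim about long-term tissue loss.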